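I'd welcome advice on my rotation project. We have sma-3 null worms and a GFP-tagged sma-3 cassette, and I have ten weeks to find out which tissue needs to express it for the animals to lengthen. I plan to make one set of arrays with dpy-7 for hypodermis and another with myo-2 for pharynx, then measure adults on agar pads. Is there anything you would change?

Make elt-3 your main hypodermal driver, and leave time for co-injections. With dpy-7 or rol-6, a Smad may produce no growth even when the promoter is active in the right cells.

1. Confirm that the tagged cassette rescues under the sma-3 promoter. This is your benchmark, and elt-3 may reach only about half its gain or less.
2. Test elt-3 alone, and test myo-2 with marg-1 to cover pharyngeal muscle and marginal cells.
3. Add any unsuccessful hypodermal plasmid to that pharyngeal mix, keeping the pharyngeal doses fixed. It may add substantial length, which would suggest a hypodermal contribution. Simply injecting more of it may achieve nothing.
4. Start several lines per mix from fluorescent larvae. At 20°C, measure 96 hours after egg laying and again near 120 hours, when slower siblings are also laying.
5. Compare lines using 100 × (transgenic mean / sibling mean − 1).
6. If the pharyngeal drivers rescue, look for hypodermal leakage in long exposures, and confirm that they cannot rescue a dpy-7 mutant when driving dpy-7.

Findings elsewhere are mixed, so keep your planned dpy-7 construct as a direct check on this advice.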